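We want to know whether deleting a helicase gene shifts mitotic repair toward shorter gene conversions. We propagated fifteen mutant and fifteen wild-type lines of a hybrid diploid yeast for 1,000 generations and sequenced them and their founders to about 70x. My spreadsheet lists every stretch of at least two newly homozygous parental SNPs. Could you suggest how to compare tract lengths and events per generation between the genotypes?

Establish which rows are real first, because both comparisons depend on it. Runs of two or three SNPs can be diploid genotyping artifacts even at your depth, since adjacent markers share reads and alignment mistakes. False runs would raise rates and shorten lengths, potentially mimicking or hiding your effect.

1. Rebuild the list from markers heterozygous in the founders and callable in all lines. Check depth for deletions, and require ten consecutive same-parent SNPs before any merging. Filter by marker number, whatever the physical length.
2. Calibrate that minimum, which has only thin support across strains and callers. Sequence four spores from one tetrad for several lines of each genotype. True tracts give 4:0, whereas 2:2 or 3:1 contradicts them.
3. Group tested tracts by SNP count, find the lowest threshold that leaves no contradictions, and apply it to all thirty lines.
4. Divide each line's accepted tracts by its generations, and compare rates and median lengths using lines as replicates. Repeat at other thresholds.

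This filter also hides real short conversions. Any claim about those needs spore or Sanger confirmation and a separate analysis.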